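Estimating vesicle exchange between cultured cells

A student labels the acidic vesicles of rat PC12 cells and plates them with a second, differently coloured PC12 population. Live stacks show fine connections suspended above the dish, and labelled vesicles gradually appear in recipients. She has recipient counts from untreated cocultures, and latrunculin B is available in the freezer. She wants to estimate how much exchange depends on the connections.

Most people would first add latrunculin B and compare transfer with a vehicle control, and that is the right way to proceed here. The choice goes wrong in Dictyostelium, where the drug greatly increases nanotube numbers and 50 µM cytochalasin D is used to remove them. These cells come from a rat. Their nanotubes depend on F-actin, and the amoeba's response gives no reason to change inhibitor.

Choose a dose established for PC12 cells that leaves them attached and viable, and give the comparison dish the same amount of DMSO. Keep cell density, donor ratio and coculture time equal, with the drug present throughout. As with any inhibitor, confirm that it worked by counting connections above the substrate in live stacks.

For each dish, calculate 100 × labelled recipients / all recipients. Subtract the latrunculin value from the vehicle value, and repeat with independent cultures. Describe the result as latrunculin-sensitive exchange, since actin also contributes to uptake and movement. Time-lapse images of vesicles travelling along the connections provide direct support for the route.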